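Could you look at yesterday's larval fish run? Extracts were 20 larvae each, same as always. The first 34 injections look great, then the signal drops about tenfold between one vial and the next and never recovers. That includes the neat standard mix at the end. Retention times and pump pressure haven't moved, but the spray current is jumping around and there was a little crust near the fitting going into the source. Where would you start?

I'd start at that crusted fitting. My best bet is a small leak there or a partly blocked spray needle just beyond it. The weak neat standard rules out your extracts as the direct cause, steady retention and pressure suggest the column is getting normal flow, and erratic current points to unstable spray. A leak after the column often won't change the pressure.

Photograph the crust, then put the source in standby with the voltage off and let it cool before touching it. I'd work in this order:

- Check for a leak. With flow on and voltage off, hold a lint-free tissue against the fitting. Clean off the deposit with water and then methanol, and remake the connection with the tubing fully seated, replacing the ferrule if worn.
- Check the needle. If the fitting is dry but the spray sputters or goes sideways once restarted, flush or replace the needle, and confirm its position and nebulizer gas flow.
- Clean the inlet. If the spray is steady but signal remains low, clean the cone or transfer capillary according to the manual. Fouling is usually gradual, but a dislodged particle can cause a sudden drop.

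Inject the standard mix after each fix and compare it with an early injection. If it stays low, infuse tuning mix directly through a separate line. Normal signal puts the fault in the LC plumbing or divert valve. Low signal with a clean inlet and good needle means it's time to call service.

The first 34 injections should be usable if their QCs pass. Rerun everything after that, since a tenfold drop loses features that normalization can't restore. If volume allows, rerun the whole set to avoid a batch effect, after several conditioning QCs. Recap the vials and move them to -80 °C now. If you don't already, divert the initial salt front to waste to slow further deposits.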